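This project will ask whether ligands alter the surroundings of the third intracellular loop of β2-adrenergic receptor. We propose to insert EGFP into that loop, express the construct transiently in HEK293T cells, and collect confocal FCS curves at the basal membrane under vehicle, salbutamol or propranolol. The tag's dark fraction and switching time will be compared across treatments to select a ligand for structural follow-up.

The conventional analysis would fit the decay near 1 ms as blinking and compare its parameters between ligands. However, that decay is intracellular diffusion in this system, even when free EGFP is undetectable. A small focusing difference could therefore masquerade as a change in the tag's environment.

We will instead fit G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)·g2 + f·g3] + G∞, with g2 = 1/(1 + τ/τslow) and g3 = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))]. N denotes apparent particle number, f the fast share, s the calibrated focal aspect ratio, and G∞ the offset. Fits must leave flat weighted residuals.

Validation on several cells will require τfast to lengthen when the pinhole goes from 50 to 100 µm at equal power, and f to increase when the focus shifts toward the cytoplasm. A component meeting both criteria will be recorded as fast intracellular diffusion and excluded from the photophysical comparison. Ligands will be compared on the dark fraction T and its relaxation time τT, expected near 5 µs.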